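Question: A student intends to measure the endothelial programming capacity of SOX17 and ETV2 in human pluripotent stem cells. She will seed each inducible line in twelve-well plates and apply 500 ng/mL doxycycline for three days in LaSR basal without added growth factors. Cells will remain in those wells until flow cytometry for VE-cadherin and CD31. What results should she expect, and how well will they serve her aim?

Model answer: Her aim concerns capacity, meaning the most that each factor can achieve, whereas her design samples one circumstance. Performance in one circumstance sets only a lower bound on capacity. Because different agents may fall short of their limits by different amounts, lower bounds cannot safely be ranked.

The circumstance here is continuous attachment in LaSR basal. She should be prepared for SOX17 to give under 5% VE-cadherin-positive cells, although lines vary and some do well unpassaged. ETV2 may give about 30% double-positive cells. She might then call SOX17 ineffective and ETV2 modest, understating both. These sizes are empirical facts about the system, and their cause is unknown.

A low score can come from leaving cells unpassaged or from the base medium, and she must examine both. SOX17 can reach about 44% with the same induction if cells are dissociated with Accutase on day 2 and replated at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and doxycycline. That gain needs no growth factor. FGF2 mainly supplies CD31, so she should score each marker separately. ETV2 can pass 90% with no replating when the medium is plain DMEM/F12. Since neither factor's preference can be assumed for the other, she should run both in LaSR basal, mTeSR and plain DMEM/F12, with replated and undisturbed wells in each, before judging either.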